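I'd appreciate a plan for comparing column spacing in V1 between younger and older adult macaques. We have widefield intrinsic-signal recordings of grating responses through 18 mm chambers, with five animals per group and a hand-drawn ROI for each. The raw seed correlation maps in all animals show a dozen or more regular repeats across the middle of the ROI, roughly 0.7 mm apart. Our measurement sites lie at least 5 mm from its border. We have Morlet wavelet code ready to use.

The standard fit and group comparison will serve you well. Wavelet estimates become suspect when a map is broadly correlated and lacks clear repeats, because the ROI's edge can then set the wavelength. That situation calls for a comparison with uniform maps in the same ROIs. Both of your groups show many cycles in the raw maps, and your sites are far from the border, so you can read the fitted wavelength as spacing.

1. Prepare all recordings in the same way. Confirm each chamber's pixel scale, since a calibration error passes directly into the result. Keep any spatial filter broad, for example 0.05–3.2 mm.
2. Compute correlation maps from a regular grid of seeds, with the same grid density in every animal. Plot correlation against distance to illustrate the dip and rebound alongside your example maps.
3. At your interior sites, fit Morlet wavelets using k = 7 and 24 orientations. Search from 0.5 to 1 mm in 0.005 mm steps, which brackets the repeat distance you see. If estimates collect at either limit, widen the range for all animals.
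4. Take the wavelength with the strongest response at each site. Average across sites and seeds to obtain one spacing per macaque.
5. Compare the two sets of animal means, for instance with Welch's t-test. Your sample size is five per group, however many sites you fit, because sites within an animal are not independent.
6. Show every animal's value, both group means and the confidence interval of the difference. With groups this small, the interval matters, since a nonsignificant result may still allow a modest change.

You can interpret a reliable difference as a difference in column spacing between the age groups. State that it applies to grating-evoked activity in the part of V1 that you imaged.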